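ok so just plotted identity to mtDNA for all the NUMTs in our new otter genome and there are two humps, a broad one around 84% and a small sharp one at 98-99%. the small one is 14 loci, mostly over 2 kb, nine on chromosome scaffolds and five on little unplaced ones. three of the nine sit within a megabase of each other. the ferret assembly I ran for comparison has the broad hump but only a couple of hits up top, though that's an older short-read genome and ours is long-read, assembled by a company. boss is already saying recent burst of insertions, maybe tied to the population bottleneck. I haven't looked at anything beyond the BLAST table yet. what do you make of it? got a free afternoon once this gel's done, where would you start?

Some are probably real young insertions, but 14 hits don't yet make a burst. Short-read assemblies often lose long, young NUMTs, so the ferret says little. I'd work in this order:

1. Check the five unplaced scaffolds. If they're mitochondrial end to end, exclude them as probable stray mtDNA.
2. Compare flanks and mitochondrial coordinates for the clustered three, which could be one fragmented or duplicated insertion.
3. Look for long reads crossing both junctions of each locus to exclude misjoins.
4. Compare those reads with the assembled sequence, and ask the company about polishing, which may overwrite old NUMTs with bases from abundant mitochondrial reads.

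Then find the survivors by their flanks in another long-read otter genome and compare identity as well as presence. If a copy is several points lower there, suspect yours and hold off dating it. Tell your boss that even a real 1 to 2% divergence could mean hundreds of thousands of years, possibly long before the bottleneck.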